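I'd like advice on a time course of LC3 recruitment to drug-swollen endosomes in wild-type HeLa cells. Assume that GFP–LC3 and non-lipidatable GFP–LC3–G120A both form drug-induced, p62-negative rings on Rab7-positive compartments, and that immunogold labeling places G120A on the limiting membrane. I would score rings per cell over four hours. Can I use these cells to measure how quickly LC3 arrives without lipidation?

G120A cannot be lipidated, so its presence on a membrane demonstrates recruitment without lipidation. Its absence is what can mislead, as in HeLa cells infected with poliovirus, dengue or Zika, where it forms few puncta unless ATG5 is knocked out. Your mutant is already confirmed on the target membrane in wild-type cells, so you need no knockout. Match expression of the two reporters, subtract each one's vehicle count at every time point, and run the time course in the cells you have.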